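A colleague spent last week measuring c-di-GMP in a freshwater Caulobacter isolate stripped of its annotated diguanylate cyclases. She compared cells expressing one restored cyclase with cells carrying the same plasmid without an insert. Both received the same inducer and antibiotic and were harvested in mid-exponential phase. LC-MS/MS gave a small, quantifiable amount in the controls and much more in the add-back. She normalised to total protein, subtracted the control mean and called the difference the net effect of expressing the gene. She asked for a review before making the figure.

Measurements like these reflect the balance between synthesis and breakdown in the host, plus whatever the introduced protein changes. A deletion host can still make c-di-GMP, for instance from a pseudogene whose catalytic domain survives downstream of an early stop. A signal in the controls is therefore plausible.

Subtraction becomes misleading when the reference cells express a catalytically dead cyclase. That protein can lower even a near-wild-type pool to below detection, making the add-back's gain look too large. The effect is not seen consistently across labs, and the way to check a given strain is to compare the mutant with empty vector.

Her reference plasmid had no insert. There was no dead protein to disturb the pool, and the cultures were matched, so she measured the proper baseline. Any remaining source is already counted in it.

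Her calculation stands. She should plot the biological replicates for both groups and report the add-back mean minus the control mean, with a confidence interval, as the net effect of expression under these conditions.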